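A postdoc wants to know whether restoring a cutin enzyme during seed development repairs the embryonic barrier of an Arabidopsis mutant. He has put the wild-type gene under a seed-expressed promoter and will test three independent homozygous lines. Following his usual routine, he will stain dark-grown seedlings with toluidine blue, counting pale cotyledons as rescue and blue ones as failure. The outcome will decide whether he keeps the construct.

Before judging rescue, he must show that there is an embryonic leak to repair. Seedlings cannot establish this: one cutin-biosynthesis mutant, at least, leaks when etiolated despite roughly wild-type staining of its expanded, immature embryos. Blue transgenic seedlings would likewise not prove that the construct failed in the seed.

He should mark flowers at anthesis and dissect fully expanded, immature embryos from the untransformed mutant, the transgenic lines, wild type and leaky ale1-4. Stages must match, as normal dye uptake diminishes from mid torpedo onwards. Uninjured embryos can first be tried for one minute in 0.05% toluidine blue containing 0.4% Tween-20, with five rinses afterwards. When wild type excludes dye and ale1-4 stains, he should score about 30 of each line.

If the untransformed mutant looks like wild type, he should stain fresh embryos of both for longer. Should they remain alike, this assay cannot test embryonic rescue, though that does not prove the cuticle normal. If the mutant's embryos do leak, he should keep the construct provided that it brings their uptake back towards wild type.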